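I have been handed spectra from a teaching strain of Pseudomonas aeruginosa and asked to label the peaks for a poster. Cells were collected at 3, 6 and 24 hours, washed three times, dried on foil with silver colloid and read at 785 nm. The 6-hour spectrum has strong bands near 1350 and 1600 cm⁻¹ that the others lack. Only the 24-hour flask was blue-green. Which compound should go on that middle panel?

These spectra arise as drying cells apparently spill their contents onto silver, so washing cannot exclude a normally secreted pigment. Pyocyanin can dominate in late exponential phase yet be negligible earlier and later, even in blue-green broth. Before writing "purines", I will compare the whole pattern with pyocyanin and nucleobase standards on our colloid. The intracellular origin is only inferred, so I will also measure the filtered final wash and the supernatant of undried cells mixed with colloid. Bands appearing only with dried cells would support release during drying.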